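Staining for CD25 and CD127 is meant to separate conventional from regulatory T cells. I read that double-positive cells, mostly conventional in blood, can look regulatory in breast tumours, possibly through conversion. Filing them by the blood convention makes the lineages seem more closely related.

I also read about counting innate lymphoid cells with a Rorc reporter. The much commoner T cells light up as well, and some show too little receptor to be filtered out, so the count balloons. Each rule takes in cells that its users never intended.

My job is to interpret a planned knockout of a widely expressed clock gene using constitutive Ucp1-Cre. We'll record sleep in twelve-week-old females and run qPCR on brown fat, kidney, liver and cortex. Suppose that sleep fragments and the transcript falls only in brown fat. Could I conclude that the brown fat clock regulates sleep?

I too would be letting one marker define a population, and any unnoticed members would lend their properties to the rest. My promoter is the staining rule, and a small patch of recombined brain could be the intruder. I'd then wrongly give fat a role in sleep. Restaining the same sample won't help me, because the patch may lie outside it.

The inducible relative, Ucp1-CreERT2, can recombine in a few choroid plexus cells with hypothalamic and striatal mRNA unchanged. My line may differ, so I could claim only loss in brown fat among four tissues tested. I'll survey its own tdTomato cross first, keeping the ventricles intact, then test fluorescent sites for my deleted allele. I'll name each site, and seek an independent driver if any could explain the sleep change.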